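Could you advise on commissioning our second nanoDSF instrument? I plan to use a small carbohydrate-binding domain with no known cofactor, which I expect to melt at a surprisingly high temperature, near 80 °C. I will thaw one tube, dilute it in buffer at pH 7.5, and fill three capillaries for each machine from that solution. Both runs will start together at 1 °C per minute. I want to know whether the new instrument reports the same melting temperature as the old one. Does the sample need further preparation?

Your sample is fine for this purpose. A small domain with no known metal requirement can have a high melting temperature (Tm) that falls after treatment with Chelex chelating resin, so you would compare treated and untreated samples before reporting its own stability or a ligand shift.

Here, however, all six capillaries come from one solution. Whatever raises Tm does so equally in both machines and cannot explain a disagreement. Melt the sample as planned, subtract one instrument's mean Tm from the other's, and judge that difference against the replicate scatter.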